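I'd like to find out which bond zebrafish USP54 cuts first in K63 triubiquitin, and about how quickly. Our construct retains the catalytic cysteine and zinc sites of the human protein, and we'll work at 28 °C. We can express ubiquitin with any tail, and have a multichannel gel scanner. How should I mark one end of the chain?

Whichever mark you choose will be present while the enzyme works. If the chemistry that fastens it to the substrate can also engage groups that the enzyme needs, the measurement may suppress the activity.

The convenient choice, FlAsH on a tetracysteine tag, binds thiols, and your enzyme depends on them. FlAsH impairs human USP54, although thiol binding is only a proposed reason. For the fish protein it is a suspicion, but you would risk reporting too slow a rate.

I would use TAMRA–maleimide. Replace the proximal ubiquitin's last glycine with a short tail containing one cysteine, and assemble the chain. Label with 1.1 equivalents of dye in PBS with 1 mM TCEP for an hour, quench with 5 mM DTT, then dialyze and run size exclusion. Choose the enzyme concentration on unlabeled chains, and compare both substrates by Coomassie before tuning it further. If the label is harmless, the time courses should match.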